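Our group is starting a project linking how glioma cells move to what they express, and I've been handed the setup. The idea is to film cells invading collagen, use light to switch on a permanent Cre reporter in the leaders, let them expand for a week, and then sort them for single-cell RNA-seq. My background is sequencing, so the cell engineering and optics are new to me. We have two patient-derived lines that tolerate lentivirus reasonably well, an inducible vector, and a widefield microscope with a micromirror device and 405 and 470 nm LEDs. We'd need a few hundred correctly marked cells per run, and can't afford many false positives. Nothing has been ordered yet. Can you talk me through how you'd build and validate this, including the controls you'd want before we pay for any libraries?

I'd use dox-inducible PhoCl-Cre, activated at 405 nm, with a separate red FLEx reporter. Order full-length Cre-PhoCl-ERT2-ERT2, so one cleavage removes both cytoplasmic anchors. With PhoCl and ERT2 on both sides, Cre can fail in stable lines, possibly because it needs two cleavages. Check lentiviral size limits and that both ERT2 repeats survive delivery, and film in transmitted red light. Blue-activated Cre is the fallback, but is more easily triggered accidentally.

Start with one line, sorting low green expressers before adding the reporter, then removing cells already red. Leak rises with expression, so titrate a 24-hour dox pulse from 2 to 10 nM, wash out and mark promptly. Titrate light in 2D and then collagen.

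Before buying libraries, run no-dox, dox-only, filmed-only and constitutive Cre controls through to sorting, and image neighbours for stray activation. Aim for background below 5% of marked cells, which leak may prevent, and target threefold more than you need.

Include illuminated followers as your comparator. After a week you're sequencing descendants, whose invasive state may have faded, so also sort some leaders immediately using photoconverted H2B-Dendra2.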